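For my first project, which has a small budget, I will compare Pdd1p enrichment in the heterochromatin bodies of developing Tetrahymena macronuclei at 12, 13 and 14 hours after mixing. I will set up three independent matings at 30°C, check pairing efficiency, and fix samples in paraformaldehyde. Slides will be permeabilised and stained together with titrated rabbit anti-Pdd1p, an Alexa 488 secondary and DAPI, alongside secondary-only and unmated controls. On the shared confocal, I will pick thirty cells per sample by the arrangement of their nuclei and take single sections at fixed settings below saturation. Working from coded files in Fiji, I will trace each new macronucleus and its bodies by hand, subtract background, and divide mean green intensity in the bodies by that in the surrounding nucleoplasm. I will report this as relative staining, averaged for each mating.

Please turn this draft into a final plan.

Your ratio suits the modest claim you intend to make, provided a change over time reflects the cells and not their handling. Staining together and imaging at fixed settings below saturation remove the obvious technical causes, and dividing within each nucleus largely cancels differences in overall brightness. Secondary-only and unmated controls would expose nonspecific signal. The degenerating parental macronucleus can also contain Pdd1p, but its position and DAPI appearance should keep it out of your tracings.

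A slow mating could imitate a difference between time points, but you check pairing, identify cells by their nuclei and repeat the series in three independent matings. Choosing cells by nuclear arrangement also avoids picking those with the most striking green bodies. Hand tracing is subjective, though coded files stop your expectations from steering it towards a particular hour. Averaging by mating correctly gives three replicates, so small differences may remain uncertain.

The remaining risk lies in interpretation. Small bodies blur into their surroundings, so growth alone could raise the ratio, while dense bodies might admit antibody less readily and lower it. Either could matter if you claimed a protein concentration, but you are reporting relative staining. Single sections will catch some bodies off centre, which I would expect mostly to add scatter across thirty cells. Stacks would cost more confocal time without removing either the blur or the access problem.

Go ahead with the draft as your final plan. Run the three matings at 30°C, check pairing, fix at 12, 13 and 14 hours, and stain all nine samples together with both controls. Image thirty cells per sample, trace the coded files, and calculate the background-subtracted ratio of bodies to nucleoplasm. Report each mating's mean at each time as relative Pdd1p staining.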